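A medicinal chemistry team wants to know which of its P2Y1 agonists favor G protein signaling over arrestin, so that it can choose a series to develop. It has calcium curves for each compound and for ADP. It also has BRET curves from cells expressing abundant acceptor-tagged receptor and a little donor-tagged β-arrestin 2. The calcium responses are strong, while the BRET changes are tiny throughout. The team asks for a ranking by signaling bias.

An immediate ranking could label compounds G protein biased merely because the arrestin assay has no room to rise.

Consider a simplified binding model with receptor abundance R, active fraction f and arrestin dissociation constant K. The bound fraction of arrestin is B(f) = fR/(K + fR). Agonist raises f from f₀ to f₁, so ΔBRET is proportional to B(f₁) − B(f₀). Because P2Y1 is constitutively active, f₀ exceeds zero. At large R, both terms approach one and their difference vanishes, although an inverse agonist can still lower binding. Reducing R reopens the gap, until receptor becomes too scarce to give a signal.

Since K and f₀ are unknown, locate the best level experimentally. Fix arrestin DNA and dilute receptor DNA across a thousandfold range, reaching far below 1:1 and balancing with empty vector. At each level, measure acceptor/donor emission with vehicle, 10 µM ADP and the inverse agonist MRS2500 at 1–10 µM. Expect the MRS2500 decrease to fade as the ADP increase emerges. Repeat the compound curves where ADP minus vehicle is reproducibly greatest, and only then calculate bias relative to ADP.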